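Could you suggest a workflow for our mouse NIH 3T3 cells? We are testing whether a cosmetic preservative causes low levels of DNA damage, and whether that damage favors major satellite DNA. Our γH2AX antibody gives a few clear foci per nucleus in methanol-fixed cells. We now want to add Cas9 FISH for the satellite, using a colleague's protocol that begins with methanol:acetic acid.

Keep your methanol fixation and finish both the primary and fluorescent secondary incubations first. Then apply fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, wash and start FISH. Leading with acid strips histones and could make mild damage vanish, whereas bound antibodies stay put without formaldehyde. Expect similar counts, possibly with poorer contrast and lower measured overlap, so choose thresholds from finished slides. This approach comes from human lines and has not worked equally well everywhere. Confirm that your mouse cells give comparable counts after FISH and after methanol alone.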